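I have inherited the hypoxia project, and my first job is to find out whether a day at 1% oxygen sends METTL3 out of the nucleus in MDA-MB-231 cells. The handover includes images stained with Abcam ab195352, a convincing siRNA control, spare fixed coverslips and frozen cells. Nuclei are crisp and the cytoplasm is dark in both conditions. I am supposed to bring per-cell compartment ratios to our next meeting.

My first thought was to segment the existing images, but they cannot answer this question. In immunofluorescence, ab195352 picks up nuclear METTL3 and very little of the cytoplasmic protein. I would expect that dark cytoplasm whether or not anything moved. The siRNA control only tells me that the visible signal is METTL3. Even the antibody's ability to detect both pools on a western is no reassurance, because that protein is denatured. A hidden epitope might explain the difference, but this is unproven.

So I need to stain again with Proteintech 15073-1-AP. I will try a dilution series on control and METTL3-depleted cells and keep whichever separates them best in both compartments. Otherwise I could mistake diffuse background for the pool I want.

I also need cells with METTL3 in their cytoplasm. Since this is a breast cancer line, I will try 24 hours of 5 mM aspirin with 3 mM nicotinamide.

The case for switching comes from just one lab, so I want confirmation with my own lot. I will grow parallel dishes for each condition and blot whole-cell, nuclear and cytoplasmic lysates for METTL3 and purity markers. If I can get a tagged construct, I will express it in depleted cells and see whether tag and METTL3 staining show the same shift under our fixation.

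When the positive control works, I will compute (nuclear mean − nuclear background) / (cytoplasmic mean − cytoplasmic background) per cell and plot each compartment separately. I need the blots to agree in direction only. A gain in clean cytoplasmic fractions with flat staining would send me back to the antibody.

If the order is delayed, I will bring fractionation blots probed with ab195352 to the meeting. I have no correction factor that could rescue the old images.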